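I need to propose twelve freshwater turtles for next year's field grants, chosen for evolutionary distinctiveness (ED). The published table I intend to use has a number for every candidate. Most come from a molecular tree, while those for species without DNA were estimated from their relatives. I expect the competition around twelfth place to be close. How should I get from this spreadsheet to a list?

Calculated and imputed scores aren't interchangeable. In turtles, scores from an incomplete tree hold up well, whereas many imputed ones fall on recalculation. Imputation is probably responsible, though newer trees also differ in sampling and dating. A straight sort could give a grant to the wrong animal.

So I'll label each score by origin and look up the imputation method. Other methods can run low, and labs get different results, so I must check my own candidates, including imputed ones far below twelfth.

Next I need dated trees containing every turtle, built on the best-sampled phylogeny. PASTIS with MrBayes can estimate placements for the unsequenced species. On each tree I'll sum branch length divided by number of descendant species from root to tip, then take each species' median.

If only the imputed scores move, I'll reassess those species. If the others move too, I'll examine dating, sampling and taxonomy. I'll choose the twelve from the recalculated medians.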